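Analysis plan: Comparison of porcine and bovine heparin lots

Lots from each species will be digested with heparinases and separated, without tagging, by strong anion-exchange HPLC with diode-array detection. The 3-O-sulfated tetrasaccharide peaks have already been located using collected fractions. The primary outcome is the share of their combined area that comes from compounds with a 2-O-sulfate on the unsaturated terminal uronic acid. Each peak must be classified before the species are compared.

The obvious classifier is survival after Δ4,5-glycuronidase treatment. It would inflate our outcome, because such tetrasaccharides often persist even with an unsulfated 2-position.

We will instead classify by response to Δ4,5 2-O-sulfatase, with untreated and positive controls. A positive peak must lose area to a product, possibly an existing peak, whose desalted fraction confirms a 79.96 Da decrease. Its original absorbance maximum, near 232 nm, must also match 2-O-sulfated standards, about 2 nm below unsulfated ones. Peaks showing neither feature will count as unsulfated, and discordant peaks will be reported separately.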